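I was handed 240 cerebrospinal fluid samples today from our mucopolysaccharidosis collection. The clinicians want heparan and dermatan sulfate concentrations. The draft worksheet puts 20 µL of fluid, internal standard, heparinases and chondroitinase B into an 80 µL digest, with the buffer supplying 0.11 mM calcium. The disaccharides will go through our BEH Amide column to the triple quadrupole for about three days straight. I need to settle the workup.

Heating alone would stop the enzymes, but I also need the column to last. BEH Amide reportedly loses separation quickly with such digests unless they contain EDTA. Isomers would then overlap and could inflate my concentrations. Filtering won't help, because free calcium passes through.

I'll therefore add EDTA to 2.5 mM, waiting until digestion ends because the enzymes use calcium. With 50 mM stock, I need 80 × 2.5 / 47.5 = 4.2 µL. Assuming roughly 1.2 mM calcium in the fluid, my total is 0.11 + 1.2 × 20/80, or about 0.4 mM, which leaves room for magnesium.

Next I'll heat the sealed plates at 95 °C for 10 minutes, spin them, filter through 30 kDa regenerated cellulose and mix 1:1 with acetonitrile in glass. Our polyethersulfone and polypropylene filter plates stay in the cupboard, as they can shed PEG-like material. Calibrators and blanks get identical treatment.

Calcium's role is unproven and the dose isn't optimized, so I'll chart retention, peak width and isomer resolution in a repeatedly injected pool.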